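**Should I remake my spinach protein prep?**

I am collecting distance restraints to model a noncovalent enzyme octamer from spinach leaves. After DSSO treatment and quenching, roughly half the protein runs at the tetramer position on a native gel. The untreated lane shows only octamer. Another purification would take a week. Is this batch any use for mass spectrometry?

**Best answer:** Rejecting a batch for its smaller bands is customary, but it can waste good protein, because a DSSO-treated complex may split during electrophoresis while remaining assembled in the tube. Nobody knows how common that is, so test yours.

Run treated and untreated samples at similar concentrations through one size-exclusion column in physiological buffer. The resin should resolve octamers from species of half and twice their mass. If the peaks match, collect and digest the treated one. If extra peaks appear, keep only well-resolved octamer. Remake the prep only if too little remains.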